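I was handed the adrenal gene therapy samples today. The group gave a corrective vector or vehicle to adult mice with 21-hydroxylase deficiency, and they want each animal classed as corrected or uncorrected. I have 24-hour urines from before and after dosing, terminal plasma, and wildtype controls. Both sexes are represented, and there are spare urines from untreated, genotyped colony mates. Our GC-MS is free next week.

Every call I make depends on measuring something that was abnormal before dosing. Recovery of tetrahydrocorticosterone sounds attractive, but it is undetectable in wildtype males, so even a fully corrected male could look like a failure. I can use it only as corroboration in females.

That leaves the precursor side. These adrenals have no CYP17A1, which makes progesterone the steroid that piles up. My clinical instinct says pregnanediol, but mice attach more hydroxyls than human pathways would lead me to expect. Pregnanediol hasn't been ruled out, yet the demonstrated marker in both sexes is tetrahydroprogesterone with three more hydroxyls, probably at 6, 11 and 16. I'll build the assay around that.

First I'll run full scans on predose mutants and wildtypes, keeping the sexes apart and holding on to peaks our human library can't name.

Next I'll look for a mutant-enriched peak fitting C21H34O5. The parent is 366, and methyloxime-trimethylsilyl derivatization adds 29 for the ketone and 72 for each of four hydroxyls, making 683. I expect fragments at 652 and 562, though that is only arithmetic until I see them.

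Tetrahydrocortisol has that formula too, so I'll check the retention index and the rest of the spectrum before picking quantifier and qualifier ions from my own data. With no authentic standard, I must label the identity tentative and the amounts semiquantitative.

Then I'll set a cutoff for each sex, try both on the spare colony urines, and only afterward apply them to the postdose samples.

The evidence covers just one line and age, and neither diagnostic accuracy nor treatment response is established. I'll therefore compare changes with the vehicle group and check every call against plasma progesterone. Where urine and plasma disagree, I'll report the animal as unresolved.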